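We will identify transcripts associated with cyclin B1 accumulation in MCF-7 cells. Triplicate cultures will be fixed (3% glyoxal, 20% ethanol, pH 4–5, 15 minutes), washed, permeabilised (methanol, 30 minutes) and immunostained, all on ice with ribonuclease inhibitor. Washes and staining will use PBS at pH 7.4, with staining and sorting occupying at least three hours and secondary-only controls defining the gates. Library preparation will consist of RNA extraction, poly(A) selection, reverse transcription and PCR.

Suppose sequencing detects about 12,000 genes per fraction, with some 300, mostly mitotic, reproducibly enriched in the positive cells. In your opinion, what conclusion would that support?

The main chemical concern is that glyoxal adducts on guanine could block reverse transcription. At roughly 0.5 M, glyoxal is in large excess, so reaction rate limits modification. Deliberate RNA glyoxalation uses about 1 M for up to an hour near 50°C with denaturant. Fifteen minutes on ice plausibly gives a hundredfold less reaction or lower, with paired guanines further protected. The adducts are also reversible, and the pH 7.4 handling lasts at least twelve times longer than fixation, although reversal is slow in the cold. Heavy residual modification would give poor libraries, whereas 12,000 genes is ordinary coverage. Light modification would affect both fractions, which were fixed together, and would hardly select mitotic genes.

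Degradation over three hours is similarly limited by cold and ribonuclease inhibitor. Any resulting 3′ bias after poly(A) selection should be shared between fractions. Meanwhile, fixation and methanol halt transcription within minutes, against a G2 phase lasting hours, so cell states are preserved during sorting.

The result would support the conclusion that cyclin B1-positive MCF-7 cells are relatively enriched for about 300 polyadenylated transcripts, largely the G2/M programme expected when this protein accumulates. That is the association sought, without implying that cyclin B1 regulates those transcripts.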